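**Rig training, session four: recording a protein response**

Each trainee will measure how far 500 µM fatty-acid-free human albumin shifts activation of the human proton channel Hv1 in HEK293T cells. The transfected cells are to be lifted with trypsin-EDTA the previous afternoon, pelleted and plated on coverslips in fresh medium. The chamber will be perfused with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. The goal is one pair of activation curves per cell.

1. **Use the bath as written.** In HEK293T cells, the metal chelators EGTA and EDTA shift human Hv1 activation by about −40 mV when present in the recording bath at 1 mM, and EGTA is known to mask albumin there. The EDTA in this session is discarded a day before recording, so that problem does not arise.

2. **Rinse the coverslip with bath as usual.** This clears away the culture medium.

3. **Fill the pipette with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.** Strong buffering limits pH changes as protons leave the cell.

4. **Enter whole-cell mode and hold at −60 mV.** Give 1.5 s steps up to +60 mV, spaced 10 s apart to allow recovery.

5. **Perfuse albumin and repeat the steps.** Each cell then serves as its own control.

6. **Calculate G = I/(V − Vrev), with Vrev the reversal potential.** This corrects the current for driving force. Fit a Boltzmann curve to each set and enter the difference between midpoints as the albumin response.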